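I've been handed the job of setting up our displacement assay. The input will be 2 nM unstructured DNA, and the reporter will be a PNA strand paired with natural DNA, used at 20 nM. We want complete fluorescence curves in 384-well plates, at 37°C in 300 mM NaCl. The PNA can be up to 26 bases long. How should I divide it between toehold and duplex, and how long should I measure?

Every number I know for this job was learned on molecules with another backbone. Rules tend to keep the rates of the cases that produced them, even when those rates no longer apply. I remember that test-tube tables for TEV protease permit a substitution that can almost abolish cutting inside cells, probably where a folded neighbour already hinders access.

My equivalent of those tables says that six bases suffice and that I'll be at 90% in two minutes. That would leave me with truncated curves. I'm tempted to think PNA's tight binding must help, but displacement from it is known to be slower, probably because those strong pairs must also be broken and warmth weakens toehold binding.

The rate rises all the way through ten bases and only approaches 10⁵ M⁻¹s⁻¹. I'll assign ten bases to the toehold and sixteen to the duplex, checking that it stays stable. At 20 nM, 90% signal should take between twenty minutes and about an hour. I'll read every 30 seconds for two hours, alongside a fully reacted control, then set the window from the fitted rate.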